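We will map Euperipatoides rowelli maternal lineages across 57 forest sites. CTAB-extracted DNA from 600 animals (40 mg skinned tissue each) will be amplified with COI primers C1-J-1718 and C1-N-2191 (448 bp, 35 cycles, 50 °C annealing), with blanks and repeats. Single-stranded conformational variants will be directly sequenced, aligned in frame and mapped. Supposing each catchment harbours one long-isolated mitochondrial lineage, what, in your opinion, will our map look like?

I start with the animal. These velvet worms live in rotting logs, dry out easily and disperse poorly, so maternal lineages should stay where they arose. After long isolation, even 1–2% divergence would give roughly four to nine differences across 448 bp, enough to tell catchments apart.

Could these conserved primers amplify nuclear copies of COI and give me false lineages? They could, but mitochondrial templates greatly outnumber any single nuclear locus in body tissue. To redraw the map, a nuclear copy would have to outcompete the real gene in many animals and still pass as a clean coding sequence. Co-amplification would tend to show as extra conformational bands and mixed peaks in direct sequences, while old copies often carry stops or frameshifts that the in-frame alignment would expose. A recent, intact copy could slip through, but it would usually resemble its parent lineage and map to the same catchment. I'd recheck any odd sequence, but nothing here suggests a widespread problem.

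I also wonder whether conformational screening could hide variation, since different sequences sometimes run together and 448 bp is long for detecting every single-base change. That could lose a few closely related haplotypes. Merging whole catchments would require lineages with several differences to migrate identically, which is much less likely, and sequencing representatives of each band pattern from every catchment where it occurs would reveal it.

So I expect a patchwork map, with the 57 sites falling into blocks that follow the catchments. Sites within a block should share one haplotype or a family of close variants, with larger sequence differences between blocks. Changes should be abrupt at the divides, so that nearby sites in different catchments differ more than distant sites in the same one. Any mixed sites should be few and close to the boundaries.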